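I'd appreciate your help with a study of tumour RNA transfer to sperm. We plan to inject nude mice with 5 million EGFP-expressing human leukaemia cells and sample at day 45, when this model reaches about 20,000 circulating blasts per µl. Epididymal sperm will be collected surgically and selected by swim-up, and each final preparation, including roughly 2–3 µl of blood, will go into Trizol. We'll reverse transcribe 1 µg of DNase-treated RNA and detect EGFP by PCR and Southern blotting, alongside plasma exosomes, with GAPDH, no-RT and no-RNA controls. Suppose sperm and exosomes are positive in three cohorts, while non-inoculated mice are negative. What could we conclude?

I'll start by counting what enters the Trizol. At 20,000 blasts per µl, 2–3 µl of blood brings about 40,000–60,000 EGFP-expressing cells. Swim-up can't help with those, because this blood is in the final preparation. At a few picograms of RNA per blast, I get roughly 0.1–0.5 µg of tumour RNA. Sperm contain very little RNA, so that could be a substantial share of the 1 µg input, and PCR with Southern blotting could detect just a handful of blasts.

Would the controls expose it? DNase and no-RT reactions address DNA, but this is real RNA. Non-inoculated mice have no blasts, GAPDH amplifies either way, and three cohorts would repeat the same carryover. I'm also somewhat cautious about the exosomes, since debris from so many circulating cells can co-purify with vesicles.

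I could conclude that EGFP RNA is present in the plasma vesicle fraction and in blood-contaminated sperm preparations, but not that it has transferred to sperm. The blasts would make those preparations positive with no transfer at all.

I'd perfuse before dissection, then wash and purify the sperm, apply somatic cell lysis, and check for remaining tumour cells with human Alu DNA and human CD45 RNA assays. I'd also spike sperm from non-inoculated mice with 2–3 µl of leukaemic blood and process them identically. Transfer becomes credible only if that control comes out negative while sperm from inoculated mice remain positive.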